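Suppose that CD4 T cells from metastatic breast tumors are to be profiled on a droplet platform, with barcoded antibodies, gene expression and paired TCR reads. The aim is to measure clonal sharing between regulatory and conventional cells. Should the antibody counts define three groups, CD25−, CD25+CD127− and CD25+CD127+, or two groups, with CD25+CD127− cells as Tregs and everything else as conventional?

Use three groups. The reason follows from how a clonotype inherits the labels of the cells carrying it.

Let R, C and D be the clonotype sets of Tregs, CD25− cells and CD25+CD127+ cells. With D separate, the Jaccard overlap is S/U, where S counts clonotypes in both R and C, and U counts those in either.

Now pool D into C. The numerator gains a, the number of clonotypes in both D and R but absent from C. The denominator gains b, the number unique to D. Overlap becomes (S + a)/(U + b), which rises whenever a exceeds b × S/U.

In breast tumors, double-positive cells can share Treg clones and resemble activated Tregs transcriptionally, so a can matter. Reading CD127 by barcode leaves this arithmetic unchanged.

Therefore, calculate both ratios per patient. A clear difference in either direction demonstrates gate dependence. Also compare FOXP3, CCR8 and CTLA4 across the groups within each tumor, remembering that resemblance does not establish origin. Keep D separate unless its cells match that tumor's CD25− cells.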